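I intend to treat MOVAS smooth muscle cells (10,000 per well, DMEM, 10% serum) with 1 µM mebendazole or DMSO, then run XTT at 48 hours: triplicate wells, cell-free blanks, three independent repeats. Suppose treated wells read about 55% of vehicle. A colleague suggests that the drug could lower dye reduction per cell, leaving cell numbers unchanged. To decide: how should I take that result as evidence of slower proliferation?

Let's follow the colour. Living cells make NADH and NADPH, an electron carrier passes their electrons to XTT, and soluble formazan builds up. Nothing is extracted or left behind as crystals, and our blanks remove reduction by the medium. So we read cell number multiplied by activity per cell.

Could the whole loss be per cell? Each would need to reduce 45% less dye while dividing normally for two days. That is unlikely with mebendazole, which binds tubulin and disrupts mitosis at around this concentration. Arrested cells, and those that slip out of mitosis, tend to be larger and may reduce more dye each. That would understate the difference in number, as would vehicle wells reaching confluence.

Where else could the cells go? Some may die after prolonged arrest, so our endpoint reflects births minus deaths. Death could contribute appreciably, but it would probably follow from the same block in division.

We can therefore take this as good evidence that mebendazole slows net growth, reporting a 45% lower XTT signal at 48 hours. Unchanged cell numbers are improbable. We would need counts with a viability stain only to quote a division rate or separate arrest from death.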